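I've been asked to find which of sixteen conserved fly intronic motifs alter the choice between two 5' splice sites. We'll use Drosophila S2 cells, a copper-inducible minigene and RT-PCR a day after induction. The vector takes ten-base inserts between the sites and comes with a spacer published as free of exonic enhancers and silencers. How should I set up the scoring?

Whatever I score against will be an actual piece of RNA, swapped out when a candidate goes in. If a comparator does the job by some route of its own, subtracting it takes credit away from the treatment. I remember this from light-driven disinfection: uncoated rough plastic removes bacteria, probably by adhesion, which the coated plastic barely does in darkness, so the bare control makes killing look poor.

The spacer could be my bare plastic. Motifs pushing its way would look inactive, and inert ones would seem to push back.

In human reporters, inserts screened only for exonic signals can contain intronic elements that suppress the intron-proximal site, so matching one doesn't establish inactivity. For flies, that's a suspicion, and I must measure the direction. I'll screen the spacer and other controls, with their junctions, against conserved fly intronic motifs too. Since a clean screen can miss activity, I'll transfect eight unrelated ten-base controls in triplicate, which should reveal whether the spacer stands apart. I'll drop and report any with a motif and the predicted shift, keep unexplained outliers visible, and score candidates against the remaining mean.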